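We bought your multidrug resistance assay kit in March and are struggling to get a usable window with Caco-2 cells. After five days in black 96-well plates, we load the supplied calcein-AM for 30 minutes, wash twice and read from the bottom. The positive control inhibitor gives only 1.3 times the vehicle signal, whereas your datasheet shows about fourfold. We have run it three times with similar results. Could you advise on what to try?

The most likely cause is that your Caco-2 cells have too little P-glycoprotein (P-gp) at five days. Expression generally rises as they differentiate and varies considerably with source and passage. We suggest comparing your current cultures with cells grown for 14 to 21 days, feeding every two or three days. Even then, Caco-2 often gives a smaller window than overexpressing lines, so check which cells the datasheet figure refers to before treating fourfold as your target.

The next possibility is too much dye, which can overwhelm efflux and brighten the vehicle wells. Try 0.1, 0.25, 0.5 and 1 µM calcein-AM, freshly diluted in serum-free HBSS. Preincubate with the inhibitor for 15 to 30 minutes, keep it present during the 30 minute loading at 37 °C, and match DMSO across wells at 0.5% or less.

Background or signal loss can also compress the ratio. Subtract readings from cells without dye, and check that cell-free wells taken through loading and washing read low. Caco-2 cells can export free calcein through MRP transporters, so wash with ice-cold buffer and read immediately in phenol red-free buffer. Check that the monolayers remain intact afterwards, particularly in the inhibitor wells.

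The quickest way to separate these is to run the dye titration on one plate with vehicle, the kit inhibitor and an independent inhibitor such as 1 µM elacridar, including MDCK-MDR1 cells if available. A good window in MDCK-MDR1 alone points to your Caco-2 cultures, while improvement at lower dye concentrations points to overloading. If only elacridar works, suspect the kit inhibitor or its concentration. Weak signal throughout suggests degraded calcein-AM, especially if the stock has been repeatedly thawed since March.

If mature Caco-2 cells still give less than about twofold, we would use MDCK-MDR1 for inhibitor screening, or bidirectional digoxin transport on inserts if you need Caco-2. Should the kit controls also fail in MDCK-MDR1, please send us the lot number and raw readings so we can investigate the reagents.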